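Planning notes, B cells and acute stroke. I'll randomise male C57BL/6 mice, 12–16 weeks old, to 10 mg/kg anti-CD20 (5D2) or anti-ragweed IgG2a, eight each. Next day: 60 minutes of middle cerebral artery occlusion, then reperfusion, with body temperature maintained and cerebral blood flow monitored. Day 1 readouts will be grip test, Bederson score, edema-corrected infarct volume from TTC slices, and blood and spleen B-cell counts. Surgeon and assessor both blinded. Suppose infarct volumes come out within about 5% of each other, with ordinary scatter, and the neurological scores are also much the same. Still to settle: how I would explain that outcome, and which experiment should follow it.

Provided the counts confirm depletion, I would conclude that removing B cells just before stroke has no large effect on infarct size or neurological deficit at day 1. The next experiment should extend the follow-up.

This outcome makes biological sense. First-day damage is driven mainly by energy failure, excitotoxicity and innate inflammation. Few B cells have entered the brain by then, and a new antibody response takes days. Existing immunoglobulin and CD20-negative plasma cells remain after treatment.

Could the antibody have a separate action that hides a B-cell effect? It would have to be opposite in direction and similar in size, across both infarct volume and behaviour. CD20 is largely confined to B cells, the matched IgG2a controls for general antibody exposure, and the fastest phase of cell clearance precedes surgery. Such a cancellation is too unlikely to alter my interpretation.

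I will report the difference with its confidence interval. Assuming a standard deviation of roughly 25% of the mean, eight per group gives an interval of roughly ±25%, so small effects remain possible. I will also report depletion in both compartments, as spleen clears more slowly than blood.

For the follow-up, I will use the same randomised, blinded comparison with infarct measurement at day 3 and a separate cohort followed for sensorimotor recovery and histology to day 28, confirming sustained depletion. That covers the period when B cells have more opportunity to contribute.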